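Timing the decay of reduced vitamin B12 inside the protein CarH is meant to show how well the protein preserves it. In oxygen-free Tris buffer, however, it decays sooner than in phosphate, possibly because Tris attacks it. The measured lifetime thus reflects the buffer as well as the protein.

Citrate-phosphate is added to yeast medium to stop cultures turning acidic. At neutral pH, even a moderate dose stalls the start of growth, for reasons not yet known, and the remedy includes using less. Both cases show a bulk helper changing what it should merely sustain.

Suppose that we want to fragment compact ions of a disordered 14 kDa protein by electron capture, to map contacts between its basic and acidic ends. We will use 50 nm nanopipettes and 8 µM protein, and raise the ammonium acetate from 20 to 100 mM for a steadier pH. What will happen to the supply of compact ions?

Match the parts, remembering that the mechanisms need not be alike.

| Case | Helper | What it changes |
|---|---|---|
| B12 | Tris | Lifetime |
| Yeast | Citrate-phosphate | Onset of growth |
| Disordered protein | Ammonium acetate | Attraction between ends |

The parallels tell us where to look, while electrostatics supplies the direction. More ions mean more screening, so the ends part and the compact supply shrinks. We would be weakening the contacts we hoped to map.

Higher ionic strength shifts this protein to higher charge and extended conformations, with the mean cross section rising by roughly a tenth here. NaCl is no rescue, as its screening exceeds any compaction by adducts. As with yeast, buffer lightly. Stay near 20 mM ammonium acetate, omit NaCl, and fragment an intense, low-charge ion whose mobility shows it to be compact.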